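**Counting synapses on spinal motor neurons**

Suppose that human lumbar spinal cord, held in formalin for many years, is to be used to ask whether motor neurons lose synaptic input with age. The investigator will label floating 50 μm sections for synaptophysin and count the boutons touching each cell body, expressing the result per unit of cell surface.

Bouton counts are made by detecting fluorescent spots in confocal planes, so an unlabeled terminal is scored as an absent one. In long-fixed human brain, certain antibodies label weakly or only superficially after one incubation, and repeated primary rounds improve them without retrieval or clearing. Some synaptic antibodies become usable with two. Whether cord behaves likewise must be checked on spare sections.

Reduce autofluorescence with 18–24 hours under a 30-watt ultraviolet lamp in PBS. Incubate with primary at its normal dilution for 72 hours at 4 °C in PBS, 0.3% Triton X-100 and 2% horse serum, then wash and add secondary. If boutons are distinct throughout, this suffices.

If they are not, discarding the cord would be premature. Stain neighboring sections with one and three 72-hour rounds, renewing the primary each round and saving the secondary until last. Add a section without primary, and compare surface and central planes at fixed settings. Turn to retrieval or another antibody if contrast is unchanged, and count with the three-round schedule if boutons emerge more clearly.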